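A hasty reader would blame weak peptide fragment signals on too little collision energy. On a Q Exactive Plus mass spectrometer, however, short, doubly charged peptides ending in arginine usually perform best near the minimum, probably because harder collisions destroy useful fragments.

Similarly, soaking dried blood overnight in hot guanidine seems more thorough than soaking it for an hour, yet scarce malaria parasite DNA can vanish from the assay. Nobody knows why. Both procedures can be overdone.

**Exercise**

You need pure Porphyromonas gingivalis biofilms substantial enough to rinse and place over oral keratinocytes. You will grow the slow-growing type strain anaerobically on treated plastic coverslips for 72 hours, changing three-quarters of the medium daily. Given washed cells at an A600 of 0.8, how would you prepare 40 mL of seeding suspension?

**Solution**

You must choose how hard to drive a step, and beyond some optimum extra drive reduces the product. Cell density is your counterpart to collision energy or soaking time. Slow growth and daily feeding invite a dense start, but that risks bare coverslips and an apparent lack of keratinocyte response.

The analogy cannot supply the number. Limited observations show that heavier inocula can reduce or prevent this biofilm, for unknown reasons, while an A600 of 0.01 establishes well. You therefore need 0.01 × 40 ÷ 0.8 = 0.5 mL of cells in 39.5 mL of pre-reduced brain heart infusion with hemin and menadione. Stain a spare rinsed coverslip with crystal violet. If cells grow but attach poorly, try 0.003 before anything denser.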